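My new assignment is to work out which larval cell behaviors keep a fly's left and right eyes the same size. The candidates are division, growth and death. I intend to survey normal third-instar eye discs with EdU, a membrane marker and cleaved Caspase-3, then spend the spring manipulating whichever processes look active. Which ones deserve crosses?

The risky step is crossing death off the list because of an empty Caspase-3 image. That antibody can overlook baseline apoptosis while detecting induced death perfectly well. And baseline death matters here, since knocking down reaper, hid and grim in eye progenitors makes adult eyes larger, more variable and more asymmetric.

My survey therefore needs cleaved Dcp-1, which can show a stripe of dying cells immediately anterior to the furrow. Its advantage is still a visual impression, and labs disagree about how much it labels in normal discs. I'll check ours by staining separate siblings for Dcp-1 at 1:200 and Caspase-3 at 1:500, with induced-death controls.

I'll quantify the positive fraction of the anterior region on maximum projections, holding imaging and threshold constant. Then I'll compare optix-GAL4 driving reaper/hid/grim RNAi with the driver alone, expecting real signal to nearly vanish. If neither antibody shows anything, I'll try TUNEL.

Death stays on the list, and I'll raise some of those knockdown larvae to adulthood to measure both eyes.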